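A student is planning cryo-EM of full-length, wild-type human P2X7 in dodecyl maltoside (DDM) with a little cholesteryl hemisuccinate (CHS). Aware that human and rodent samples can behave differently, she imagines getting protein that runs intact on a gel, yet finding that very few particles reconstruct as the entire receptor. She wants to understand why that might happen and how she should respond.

**1. What would the other particles lack?**
They would lack density for the cytoplasmic cap, C-cys anchor and ballast. Human P2X7 can behave this way at low CHS while its remaining domains reconstruct normally.

**2. Why does it happen?**
The cause is unsettled. CHS might stiffen the micelle and steady the cap's palmitoyl anchors, or the human domain might simply move more than its rodent counterparts.

**3. What should she do?**
She should re-extract from fresh membranes in 40 mM DDM with about 17 mM CHS, around twice the mouse amount, because that gives maps including the domain.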